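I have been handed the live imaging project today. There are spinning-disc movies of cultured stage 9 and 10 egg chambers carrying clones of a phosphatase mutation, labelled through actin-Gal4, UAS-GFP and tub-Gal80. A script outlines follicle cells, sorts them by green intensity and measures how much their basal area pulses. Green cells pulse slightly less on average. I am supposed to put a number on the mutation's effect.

First I need to know what the script is sorting. Once chambers reach stage 6, cells retaining Gal80 may glow too, probably because the driver outgrows repression. Filming and automatic thresholds won't change that. If half my green cells are non-mutant, I will recover only about half the real effect. For now, these genotypes are uncertain.

The evidence for leakage is thin, so I'll film matched flies lacking FLP at identical stages, temperature and settings. Any intensity cutoff must separate their green cells from independently confirmed mutants.

Working before stage 6 would be simplest, but I would miss these contractions. I need a new cross with ubiquitin-driven nuclear RFP on the wild-type FRT arm, so that mutants lose red.

Injured cells can lose nuclear fluorescence while looking healthy, though. I'll free live chambers with needles, avoid pipetting them, look for brighter twin spots and distrust patches beside dim nurse cells. Ovaries unable to form clones will show what my handling produces. Then I'll recalculate the effect from confirmed clones at matching stages.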